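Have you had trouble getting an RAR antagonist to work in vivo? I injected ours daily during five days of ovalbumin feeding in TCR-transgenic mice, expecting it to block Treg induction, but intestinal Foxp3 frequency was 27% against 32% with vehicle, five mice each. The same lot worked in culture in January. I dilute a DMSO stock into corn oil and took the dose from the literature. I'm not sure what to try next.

My best bet is that too little active drug reaches the gut for long enough. Retinoic acid is abundant there, and a daily injection may leave hours uncovered. With five mice each, though, 27% against 32% could be either noise or a partial effect.

Check the preparation first. DMSO and corn oil separate readily, so dosing can be uneven or the compound can precipitate. Make it fresh with no more than 10% DMSO and mix immediately before each injection. The stock may also have deteriorated since January, so repeat the culture assay, ideally beside fresh powder.

Then run a three-day ovalbumin pilot with three mice each on vehicle, your current dose, and that dose twice daily, starting a day before feeding. Measure CCR9 and α4β7 on activated transgenic cells in the mesenteric nodes, since both depend strongly on retinoic acid. If they stay high, blockade is inadequate, so raise the dose as tolerated or change the vehicle.

If they fall and Foxp3 holds, the drug works, and either TGF-β is sustaining induction or the Tregs predate feeding. Even Rag-deficient DO11.10 mice can have a high gut Treg frequency without ovalbumin, though not in every colony, so check unfed littermates of your line. Count intestinal Tregs as well, including from your existing experiment if possible, because impaired homing can cut numbers while barely changing frequency.

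Should no regimen suppress CCR9, use T cells expressing dominant-negative RARα. A vitamin A deficient diet also works, but takes months and has broader effects.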